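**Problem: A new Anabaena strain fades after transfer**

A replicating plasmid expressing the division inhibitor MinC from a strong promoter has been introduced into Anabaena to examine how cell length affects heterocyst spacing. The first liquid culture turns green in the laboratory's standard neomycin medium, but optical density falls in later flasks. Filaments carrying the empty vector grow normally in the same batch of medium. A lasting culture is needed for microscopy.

**Likely cause:** The neomycin may be about ten times too concentrated for this strain. Heavy selection is thought to favor extra plasmid copies, raising a harmful protein to lethal levels. A healthy empty-vector culture cannot reveal this.

**Remedy:**

1. Restart from the earliest stock in twofold dilutions of neomycin, from the standard dose down to one thirty-second of it. Include plasmid-free filaments at each dose.
2. Subculture every flask several times. A dose roughly four times too high can still support initial growth.
3. Spin down a sample at each transfer. Reject doses that give blue or pink supernatant, which contains pigments from lysed cells.
4. Keep a dose that allows repeated growth and plasmid retention. If plasmid-free filaments survive it too, use early passages and check the plasmid often instead of adding antibiotic.
5. Confirm excess MinC by immunoblot against the empty-vector strain grown at that dose.

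**Caution:** This advice rests on limited observations in another cyanobacterium, and the copy-number explanation is untested. Let your own series set the threshold.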